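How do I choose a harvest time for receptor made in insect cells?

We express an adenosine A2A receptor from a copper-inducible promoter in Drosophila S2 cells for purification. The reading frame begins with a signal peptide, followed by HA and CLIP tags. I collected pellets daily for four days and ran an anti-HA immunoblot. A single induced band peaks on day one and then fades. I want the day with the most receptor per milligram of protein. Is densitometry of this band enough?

That band may not represent most of your receptor. When HA sits between a signal peptide and CLIP, anti-HA can detect the immature form yet miss the predominant mature, N-glycosylated form, even on a denaturing gel. A fading band could therefore mean that receptor is maturing. The important change is to detect with anti-SNAP/CLIP and count both forms.

1. Repeat the time course with parental and uninduced controls, plus a culture exposed to tunicamycin for the whole induction. Start at about 6 µM and check that your cells tolerate it.
2. Extract in 1% Triton X-100 and 0.5% deoxycholate with protease inhibitors. Clear the extracts, warm them to 60–65 °C in reducing sample buffer without boiling, and run duplicate 4–12% Bis-Tris gels.
3. Probe one blot with an anti-SNAP antiserum that binds CLIP and the other with anti-HA. Trust anti-HA only if the patterns agree.
4. Assign bands on the anti-SNAP/CLIP blot, since an antibody that misses a band cannot show it disappearing. Receptor bands are absent from parental cells, and tunicamycin replaces the mature band with a faster one. Insect glycans are small, so the shift may be modest. If you co-express anything SNAP-tagged, run each construct alone to exclude overlap.
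5. For each day, subtract background and compute (mature + immature) / loading signal. Follow processing with mature / (mature + immature).
6. Confirm the best day by near-saturating radioligand binding to membranes, which counts binding-competent receptor. A cell-impermeant CLIP substrate reports surface receptor, and bright labeling alongside only an immature band suggests that the antibody is missing something.

This warning rests on qualitative blots of one mammalian cell construct with one anti-HA reagent, so step 3 decides whether it applies to you. There is no correction factor for your existing blot. PNGase F may not rescue detection either, because direct masking by glycans has not been shown.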